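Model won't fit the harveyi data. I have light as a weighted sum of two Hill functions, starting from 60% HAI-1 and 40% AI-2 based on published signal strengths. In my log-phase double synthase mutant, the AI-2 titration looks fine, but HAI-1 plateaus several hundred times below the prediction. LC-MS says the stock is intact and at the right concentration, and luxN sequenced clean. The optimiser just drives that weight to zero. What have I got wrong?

Your data are probably fine, and the mistakes are adding the signals at the level of light and borrowing the 60:40 weights. In log-phase luxM luxS cells, HAI-1 alone can be hundreds of times weaker than AI-2 yet still boost the AI-2 response. LuxN and LuxPQ both feed LuxU and LuxO, and each acts as a kinase when its signal is absent. With saturating HAI-1 alone, LuxQ keeps phosphorylating LuxO, so the Qrr small RNAs keep repressing LuxR. Light responds steeply to that remaining activity. Your optimiser can only reproduce that by discarding HAI-1.

I would rebuild it this way:

1. Put the sum upstream. Use K = wN(1 - fH) + wQ(1 - fA) + K0, where each f is a saturation curve, c/(c + Kd). K0 covers residual input, including CqsS, which may still be a kinase in log phase because CAI-1 is low. Fix wN + wQ = 1.

2. Apply one nonlinear output, such as L = Lmin + (Lmax - Lmin)/(1 + (K/Khalf)^n). Let the weights float, since published strengths depend on strain, density and readout.

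3. Fit the logarithm of background-subtracted light per OD, so the brightest wells don't dominate. Use one scale for both titrations, since a free amplitude or separate normalisation would hide their difference.

4. Collect a roughly 6 by 6 grid of both signals, including zero and spanning about 1 nM to 25 µM, at a fixed OD and incubation time. Single titrations constrain weights and steepness poorly.

The quickest check is to compare no signal, saturating HAI-1, low AI-2 (0.1 to 0.25 µM, leaving room for a boost), and both together, alongside wild type. If the pair reproducibly exceeds the sum of the singles minus the no-signal value, the additive model is ruled out. If HAI-1 does nothing even with AI-2 present, confirm it is the active D-isomer, which routine LC-MS won't show, try a fresh isolate of the strain and keep the medium near pH 7, since AHLs hydrolyse in alkaline medium however good the stock is.

HAI-1's strength alone varies between labs, so check yours both early and late. Your mutant still makes CAI-1, which may strengthen late responses and require a separate K0.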